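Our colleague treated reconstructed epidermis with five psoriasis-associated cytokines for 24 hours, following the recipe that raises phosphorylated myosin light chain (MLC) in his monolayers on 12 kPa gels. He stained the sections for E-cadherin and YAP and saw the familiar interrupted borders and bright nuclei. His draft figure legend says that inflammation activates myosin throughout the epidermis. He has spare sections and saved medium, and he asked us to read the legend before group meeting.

The legend needs a direct measurement, and that measurement may reverse it. These cytokines disrupt junctions and send YAP into nuclei in both models, yet phospho-MLC can fall in stratified tissue while rising in monolayers. His gels offer no reassurance, since the monolayer rise persists on soft substrates. The difference may arise because upper epidermal cells anchor myosin at the very junctions being lost.

He should stain the spare sections for phospho-Ser19 and phospho-Thr18/Ser19 MLC, starting with controls. The former normally concentrates in basal cytoplasm, and the latter traces spinous and granular cell borders. He should then calculate treated/control ratios from background-subtracted epidermal means and look at each layer. We would expect ratios below one and broken outlines. Increased IL-8 in the saved medium, along with a phospho-MLC rise in parallel monolayers, would show that the cytokines worked.

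Because this reversal has limited support beyond one cell line, he should repeat it in separate cultures. For now, his legend should describe only junction disruption and nuclear YAP.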